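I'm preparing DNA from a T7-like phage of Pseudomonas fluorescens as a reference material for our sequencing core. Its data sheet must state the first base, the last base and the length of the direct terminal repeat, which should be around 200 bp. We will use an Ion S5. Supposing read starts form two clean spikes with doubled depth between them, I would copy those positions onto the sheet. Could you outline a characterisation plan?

Copying the spikes could certify a repeat that is too short. In Ion Torrent PGM libraries of Bacillus phages with long repeats, a dominant spike matching the coverage step can lie about 75 bp inside the real end. That offset is untested for your host, preparation and short repeat, so assume neither exact ends nor a standard correction. Two run-off Sanger reactions are a cheap way to place them.

First confirm that reads bridge the contig ends, and take the spikes as candidates. Design an outward-facing primer for each, inside the repeat and 150–250 bp from the candidate. Your short repeat will keep you near 150 bp.

Sequence directly from virion DNA. In each trace, expect the signal to fall by about half where Taq runs off and adds an untemplated A. The base before that A is the terminus. If neither sign appears, walk further with another primer.

Put those two Sanger-derived bases on the data sheet, and calculate the certified repeat length from them.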